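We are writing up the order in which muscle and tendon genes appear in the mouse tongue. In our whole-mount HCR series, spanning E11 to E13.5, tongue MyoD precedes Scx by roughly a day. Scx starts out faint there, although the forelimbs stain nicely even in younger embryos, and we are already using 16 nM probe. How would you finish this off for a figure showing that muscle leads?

That figure could present a detection delay as developmental order. Fixed whole mounts can miss early facial Scx, and neither bright forelimbs nor concentrated probe validates a negative tongue. Run HCR for both genes on fresh-frozen sections: freeze heads unfixed in OCT, section the whole tongue serially at 14 µm, and fix on the slide. Work back through all the blank stages until sections are negative too, checking several embryos against adjacent no-probe controls. If your youngest is positive, write "at or before" that stage. If both genes emerge together, report the order as unresolved.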